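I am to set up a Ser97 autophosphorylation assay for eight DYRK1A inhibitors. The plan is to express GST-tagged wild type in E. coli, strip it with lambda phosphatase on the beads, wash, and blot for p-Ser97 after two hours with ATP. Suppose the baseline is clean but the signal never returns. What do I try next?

I would be asking a finished protein to repeat something it does once, while folding. Removing the mark of such an event needn't restore the state that produced it. I could instead delay the event, but a general slowdown may also delay whatever must precede it.

Both problems seem to apply. Stripped mature DYRK1A regains essentially no p-Ser97. My natural next move, growing wild type in the cold, fails too, probably because Ser97 needs earlier activation-loop tyrosine phosphorylation, which cold may also suppress. I would spend a second preparation on another flat blot and have nothing to inhibit.

So I will combine the cold with a mutation that imitates the earlier phosphate. I'll make Y319E, with Y319D as the alternative, and leave Tyr321 alone because acidic replacements there aggregate. I'll induce from a cold-shock vector with 1 mM IPTG for 24 hours at 6 °C, purify cold, and omit the phosphatase. Before using any inhibitor, I'll incubate mutant and cold-grown wild type for two hours at 37 °C, with and without 100 µM ATP. Only the mutant should gain p-Ser97.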